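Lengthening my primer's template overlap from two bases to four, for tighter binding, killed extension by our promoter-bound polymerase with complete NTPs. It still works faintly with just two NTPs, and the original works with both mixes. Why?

My best bet is that the new primer seats poorly and is outcompeted by one of the NTPs you added. Four base pairs can be worse than two because the enzyme positions the template. If it holds base 2 from the 3′ end in the incoming nucleotide (+1) site and tucks base 3 away, your original fits but the new one overshoots. It can still work weakly until the NTP matching the +1 base is present and probably takes its place.

That depends on how rigidly your enzyme holds the template, so check a pre-initiation structure if there is one. If your two-NTP mix lacks the suspect nucleotide, add each missing NTP separately. The band vanishing with just that one supports this explanation.

Alternatively, de novo initiation may use up the template, making products you can't see if the label is on the primer. Or the primer starts but can't make the transition to elongation, and four NTPs scatter that weak signal over several abortive bands. Less likely, the complete mix chelates enough magnesium to stop an already marginal reaction.

To separate these, run both primers and a no-primer control with both mixes, using cold primers and a labelled NTP common to the two mixes. Strong unprimed product with the four-base primer, reduced by the original, supports de novo competition. A blank no-primer lane doesn't exclude NTP competition, which needs only binding. A ladder just above primer length points to stalling, while losing unprimed synthesis only with the new primer suggests that it is tying up the template or enzyme.

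On the same gel, preincubate the new primer with enzyme and the two NTPs for 15 minutes, then add the missing pair. If the faint band chases to full length, elongation is fine and the trouble is at initiation. Try five times more primer and the suspect NTP lowered to 10 to 25 µM to favour priming, and add one lane with 2 mM extra magnesium.

If you just need a working assay, return to the two-base overlap, since even three may be too many. Also check the new primer against the template in every register, since terminal repeats can make the intended pairing misleading.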